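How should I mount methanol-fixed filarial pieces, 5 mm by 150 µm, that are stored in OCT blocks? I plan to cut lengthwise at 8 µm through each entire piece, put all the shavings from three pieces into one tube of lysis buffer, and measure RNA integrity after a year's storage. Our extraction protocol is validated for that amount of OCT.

Carryover of embedding medium is what people usually ask about, and your validation settles it.

Cutting a thread lengthwise does raise another question, because lining up its block doesn't line up the thread. Over a long distance, a tiny slant moves it out of the blade's plane. For a worm like yours, under two degrees can eliminate every full-length section, which is why people who need intact series re-embed on OCT already cut flat on the chuck.

That loss only matters if the shape of each section matters. Your worms may well be tilted, but the same tissue reaches the same tube whether it comes as long strips or short ovals.

Mount the blocks as they are and align the face normally. Use a clean blade and a chilled tube, collect from the first trace of tissue until none remains, and lyse promptly.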